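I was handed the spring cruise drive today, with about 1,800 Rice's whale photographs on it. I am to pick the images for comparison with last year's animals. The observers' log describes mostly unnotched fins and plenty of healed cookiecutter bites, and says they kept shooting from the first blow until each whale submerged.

These pictures come from whales moving past a lens, so each bite appears from several directions. Bites heal as dents, and a slanting view may reveal one that looks flat side-on. If I borrowed the broadside rule from fin matching, I would throw those views away.

I'll therefore save anything legible, including distant and departing shots, and base its grade on focus and contrast. Angle and fin visibility get their own columns, used only for fins. The evidence for this is qualitative, so I'll check whether the slanting views add confirmed matches.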